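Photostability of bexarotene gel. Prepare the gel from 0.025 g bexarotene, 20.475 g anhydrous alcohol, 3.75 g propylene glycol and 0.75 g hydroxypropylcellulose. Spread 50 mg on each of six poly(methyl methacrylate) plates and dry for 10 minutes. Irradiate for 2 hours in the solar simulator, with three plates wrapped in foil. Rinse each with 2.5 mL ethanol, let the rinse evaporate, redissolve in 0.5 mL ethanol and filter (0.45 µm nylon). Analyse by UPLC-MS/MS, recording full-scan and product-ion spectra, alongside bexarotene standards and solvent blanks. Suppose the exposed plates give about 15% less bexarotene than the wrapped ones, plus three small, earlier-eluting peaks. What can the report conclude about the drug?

Each plate carries 50 µg of bexarotene, so I need to account for about 7.5 µg. Could that be poorer recovery? Ethanol and warmth can soften poly(methyl methacrylate), and a dried cellulose film or nylon filter can retain drug. But the wrapped plates share the solvent, drying, filtration and much of the heating. Most of the ethanol evaporates before irradiation, and diffusion into the glassy plastic is slow. I would need a substantial temperature difference to explain an extra 15% loss, so light is the likelier cause, especially as this conjugated molecule's absorption can tail into the UVB.

Next I wonder whether the three peaks come from the drug. Irradiated plastic or excipients could release compounds absent from both wrapped plates and solvent blanks. With retention times alone, that would block any assignment. Here, though, I have full-scan and product-ion spectra. Bexarotene derivatives should show sensible mass shifts and retain fragments of its substituted aromatic skeleton, quite unlike methacrylate, glycol or cellulose products. Earlier elution on a reversed-phase column fits more polar oxidation products. An irradiated drug-free gel would settle any ambiguous spectrum.

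I would report that bexarotene is moderately photolabile in this thin gel film, with about 15% loss relative to dark controls after two hours at the stated irradiance. The three peaks are probable photoproducts, with tentative structures where their spectra support a relationship to the parent. Their areas cannot give yields without response factors, and the percentage applies to this film, not to packaged gel or treated skin.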